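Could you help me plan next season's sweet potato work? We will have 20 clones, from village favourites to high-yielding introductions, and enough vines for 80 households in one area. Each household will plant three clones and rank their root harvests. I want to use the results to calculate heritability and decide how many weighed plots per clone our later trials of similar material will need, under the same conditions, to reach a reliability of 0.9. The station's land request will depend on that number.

Your land request depends on r, the genetic standard deviation divided by the residual one, so secure that estimate first. You currently have twelve households per clone. At that level, estimating clone means from ranks and then weighting them by precision tends to understate r when it is around two or higher. You would get a persuasive order, too low a heritability and possibly too large a land request. The tiny weights given to clones that almost always win or lose may be responsible.

1. Arrange to weigh the roots if you can. With vines in short supply, this is the most useful change, because the ordinary analysis works for measured yields in a balanced trial.

2. If you must use ranks, multiply more vines. Aim for about 30 households per clone when r is below two. Your mixture could lie above that, where more than 100 may be necessary. Changing the ranking model will not remove the bias.

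3. Rehearse the trial by computer, since these targets were worked out for simulated normal traits, with 20 varieties grown in threes in one environment. Using your actual allocation, draw plot errors with standard deviation one and clone effects with standard deviations of 1, 2, 3 and 4. Make at least 30 datasets for each, and go higher if your own guess is near the top.

4. Estimate r from every dataset before and after converting it to ranks, and count the fits that fail. Keep the design if both versions return the true value with few failures. If only ranks underestimate or fail frequently, expand or weigh. If both are wrong, we should reexamine the allocation and analysis together.

5. Run the design that passes, and calculate single-plot broad-sense heritability as H² = r²/(1 + r²).

6. The reliability of a mean of n plots is r²/(r² + 1/n). Setting this to 0.9 gives n = 9/r², so an r that is too low inflates n. Round up, keep at least two plots per clone so that error can be estimated, and base your land request on that figure.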